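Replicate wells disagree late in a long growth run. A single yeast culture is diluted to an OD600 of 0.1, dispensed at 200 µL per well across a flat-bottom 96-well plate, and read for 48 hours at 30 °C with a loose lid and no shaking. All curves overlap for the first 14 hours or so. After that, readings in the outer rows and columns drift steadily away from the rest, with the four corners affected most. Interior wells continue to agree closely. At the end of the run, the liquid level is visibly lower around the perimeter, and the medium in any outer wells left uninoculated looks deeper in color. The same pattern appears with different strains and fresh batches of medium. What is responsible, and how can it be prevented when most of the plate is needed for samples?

Evaporation is responsible. The outer wells lose water fastest, which concentrates the medium and changes both growth and the optical reading. To keep those wells usable:

- Seal the plate with optically clear, gas-permeable film, or tape around the lid. Either can alter aeration, so use the same method throughout.
- Use plates with a water-filled moat, or add sterile water between wells if the design allows.
- Keep the lid 1 to 2 °C warmer than the plate, if possible, to prevent fogging.
- Randomize replicates so that position isn't confused with strain.

Check the fix by repeating your single-culture run and weighing the plate before and after. If drift persists, fill the perimeter with water and split samples across two runs of 60 wells.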